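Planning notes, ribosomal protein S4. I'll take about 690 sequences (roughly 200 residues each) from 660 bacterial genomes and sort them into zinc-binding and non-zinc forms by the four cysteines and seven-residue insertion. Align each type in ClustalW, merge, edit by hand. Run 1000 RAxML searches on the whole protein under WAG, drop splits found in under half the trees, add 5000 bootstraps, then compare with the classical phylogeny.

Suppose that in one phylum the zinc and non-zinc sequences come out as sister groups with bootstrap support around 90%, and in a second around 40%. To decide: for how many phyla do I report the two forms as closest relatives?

The features used to sort the sequences, the four cysteines and the insertion, are also in the alignment used to build the tree, and the two types are aligned separately before merging. With only about 200 residues, could the method be manufacturing the groupings?

Any bias from the motif or the separate alignments would pull zinc forms towards other zinc forms, and non-zinc towards non-zinc, across phyla. A pairing of unlike forms within one phylum has to overcome that pull, using signal from the rest of the protein. Long-branch attraction would need both groups to be unusually divergent, and has no particular reason to select partners from the same phylum. Shared amino acid composition could favour such partners, but it would have to be strong to dominate a conserved ribosomal protein, and nothing here suggests that. Support of 90% is good for so short an alignment, and the pairing agrees with the independent classical grouping. I accept it.

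The 40% pairing fails to appear in most resampled alignments. It might survive the 50% filter on the 1000 searches, but that filter only measures how consistently searches of the same data find a split. Weak support also does not show that the two forms have separate origins.

I will report the two forms as closest relatives in one phylum, the one with about 90% support, and list the second as unresolved.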